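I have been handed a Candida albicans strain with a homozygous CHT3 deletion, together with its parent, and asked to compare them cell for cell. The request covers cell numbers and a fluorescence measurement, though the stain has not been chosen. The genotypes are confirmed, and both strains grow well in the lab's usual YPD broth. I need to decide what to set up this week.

I need each event to be a cell, and broth will give me mutant clusters that lower counts and inflate brightness. Gating them away could leave an unrepresentative minority. Since the defect is conditional, I'll grow both strains at 30°C on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar), first for 24 hours and then for 14 hours after restreaking. They will go directly from plate to PBS for washing. Separation on this agar isn't extensively documented, so I'll compare cells per particle under the microscope before measuring anything.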